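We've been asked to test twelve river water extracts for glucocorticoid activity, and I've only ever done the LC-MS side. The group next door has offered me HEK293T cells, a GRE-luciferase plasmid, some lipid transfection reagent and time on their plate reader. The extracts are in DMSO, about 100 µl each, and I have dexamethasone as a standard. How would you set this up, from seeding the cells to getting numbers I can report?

Get a glucocorticoid receptor plasmid first, because HEK293T cells usually respond weakly without one, plus a Renilla control.

Seed 15,000 cells per 96-well in medium with charcoal-stripped serum. Next day, transfect 70 ng reporter, 20 ng receptor and 10 ng Renilla. A day later, dose triplicates for 18 to 24 hours, then read both luciferases.

Run dexamethasone alone first (0.01 to 100 nM), then on every plate alongside threefold extract dilutions, vehicle and an extraction blank. Keep DMSO at 0.1% throughout. Exclude doses that reduce Renilla or viability by over 20%, and spike extracts with dexamethasone to detect suppression.

Interpolate from the standard curve, correct for dilution and enrichment, and report ng/l dexamethasone equivalents from three runs, with detection limits. Confirm positives by blocking with mifepristone.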